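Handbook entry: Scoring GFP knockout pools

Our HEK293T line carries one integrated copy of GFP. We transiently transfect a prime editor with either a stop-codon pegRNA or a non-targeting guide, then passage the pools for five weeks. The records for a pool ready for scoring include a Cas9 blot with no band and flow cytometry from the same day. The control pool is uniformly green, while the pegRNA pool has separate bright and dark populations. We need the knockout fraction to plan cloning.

Cells lose fluorescence when GFP is disrupted, but a nickase still targeting the gene can also lower the protein without changing its sequence or mRNA level. Fresh transfections therefore need sequencing and a matched nickase control lacking reverse transcriptase. These pools have lost the editor, so score them as usual.

1. Gate on live single cells, because debris can appear dark.
2. Set the threshold with nonfluorescent cells, which define autofluorescence.
3. Report the dark fraction beside the control value, because lasting loss reflects heritable knockout.
4. Sequence the chosen clones, since indels also abolish fluorescence.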